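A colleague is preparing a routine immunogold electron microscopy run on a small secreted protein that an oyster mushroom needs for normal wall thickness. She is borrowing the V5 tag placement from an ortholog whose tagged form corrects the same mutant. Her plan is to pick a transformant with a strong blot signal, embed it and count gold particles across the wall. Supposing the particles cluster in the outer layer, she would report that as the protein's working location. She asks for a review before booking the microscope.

Before embedding anything, find out whether this particular fusion corrects the mutant's wall defect. Compare about three independent lines with the untagged complement, the mutant carrying empty vector and the wild type. Use one host background, and hold the signal peptide and regulatory sequences constant.

The borrowed design gives no assurance, since small secreted fungal orthologs can respond oppositely to the same tag in the same place. A strong band shows only that protein is made. Gold in the wall is equally inconclusive, because an inactivated fusion can travel to the same compartment as native protein. An electron microscope locates the epitope more precisely than a light microscope, but says no more about activity.

A working fusion should give walls like those of the untagged complement. If they remain defective, compare secretion with that of the untagged protein and address any shortage. For a well-secreted failure, try a different tag or site first. She should book the immunogold run for a rescuing line, with the untagged complement processed alongside as the labelling control.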